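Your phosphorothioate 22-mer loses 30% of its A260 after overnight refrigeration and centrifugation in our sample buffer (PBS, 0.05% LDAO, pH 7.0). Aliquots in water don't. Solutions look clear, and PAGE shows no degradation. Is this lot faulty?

Probably not. Intact PAGE bands and stable water aliquots point to the buffer, and my best bet is the LDAO. At 0.05%, it can take an oligo like this out of solution even in physiological salt. Although LDAO is mostly neutral at pH 7, a small fraction is protonated and cationic, and probably forms complexes with the oligo that pellet without visible cloudiness. This may not hold in every setup, so confirm it as below. The next candidate is adsorption to the tube, which salt encourages with phosphorothioates.

For a quick check, take an affected tube that still contains all its liquid, warm it to room temperature, mix thoroughly and reread without spinning. If the A260 returns, the oligo had come out of solution. Use a matching buffer blank treated the same way.

To identify the cause in one night, prepare your usual concentration in water, PBS alone and PBS with LDAO. Hold each at both 4 °C and room temperature, and add a cold PBS/LDAO sample in a low-binding tube. Read at the start, then before and after spinning.

- If loss requires LDAO and appears after spinning, complexes are responsible. Switch to a nonionic detergent such as 0.02 to 0.03% DDM, or omit detergent if nothing in the sample needs it.
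- If loss appears before spinning despite mixing, and improves in the low-binding tube, it is adsorption. Use those tubes throughout and store the oligo more concentrated.

If you must keep LDAO, use as little as possible, store the oligo in water or TE and add it just before use at room temperature. Raising the pH to 7.5 or 8 may also help by reducing protonation, provided your sample tolerates it. Recheck recovery in the complete sample, since even traces of LDAO can cause some loss.

For any binding assay based on supernatant depletion, carry oligo-only controls with and without detergent through every step, and calculate binding only when they agree. This loss can look like binding, and a same-buffer control alone hides it because that tube loses oligo too.

Should the loss persist without LDAO in low-binding tubes, compare another lot if you have one, and send us the lot number and readings so we can investigate.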